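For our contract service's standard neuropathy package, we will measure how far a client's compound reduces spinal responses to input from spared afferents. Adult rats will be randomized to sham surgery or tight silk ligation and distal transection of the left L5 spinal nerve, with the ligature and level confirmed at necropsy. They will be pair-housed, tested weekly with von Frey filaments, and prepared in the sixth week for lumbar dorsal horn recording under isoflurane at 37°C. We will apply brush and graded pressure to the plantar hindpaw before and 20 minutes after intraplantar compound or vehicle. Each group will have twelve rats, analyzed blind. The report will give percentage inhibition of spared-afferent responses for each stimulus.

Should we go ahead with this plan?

The report depends on every response from the paw arriving through spared afferents. Soon after L5 transection that is a safe assumption, because the injured axons are disconnected from the skin. By the sixth week it is less safe. Their cell bodies survive in the ganglion, and sprouts can grow around a ligature, bridge the gap and enter the distal stump. At a few millimetres a day, some could reach the plantar skin within your interval.

A dorsal horn neuron would respond to brush or pressure through those regenerated fibres much as it does through intact L4 fibres, and the intraplantar compound would reach both. Inhibition of regenerated endings, which may have different drug sensitivity, would then be reported as an effect on spared afferents. I cannot say how large that contribution would be, but finding the ligature at the correct level at necropsy does not exclude it, since fine axons can pass through the surrounding scar unseen.

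The other concerns are better covered. Isoflurane depresses dorsal horn responses, but it is present before and after dosing, and the vehicle group captures both recording drift and the effect of injecting the paw. Systemic absorption would matter for a claim about the site of action, which you are not making. Weekly filament testing is mild and shared across groups. Recording much earlier would avoid regeneration, but would give the client a different stage of neuropathy.

Go ahead with one change: cut the left L5 dorsal root during the terminal laminectomy, let activity stabilize, and only then take the predose baseline. Do this in the sham rats too, so that both groups are tested through the same remaining roots. The cut also removes ongoing input from the injured ganglion, so the percentages will describe spared-afferent responses with L5 disconnected, whether or not it has regrown.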